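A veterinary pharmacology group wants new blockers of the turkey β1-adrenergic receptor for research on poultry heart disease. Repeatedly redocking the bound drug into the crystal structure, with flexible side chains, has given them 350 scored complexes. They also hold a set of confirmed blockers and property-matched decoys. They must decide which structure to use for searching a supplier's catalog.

Choose varied candidates and let a trial screen decide. For the best-scoring 25 or so, record each residue's ligand contacts as an interaction fingerprint. Cluster by Jaccard distance, 1 − (shared contacts / contacts in either), cutting near 0.6. Dock the blockers and decoys into the crystal and each cluster's top scorer, including one-member clusters, and compare early recovery.

Retain complexes whose drug has flipped. Screening uses the emptied pocket, so these can win, while faithful poses can lose to the crystal. Evidence is limited to a few receptors, so confirm the choice on withheld blockers.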